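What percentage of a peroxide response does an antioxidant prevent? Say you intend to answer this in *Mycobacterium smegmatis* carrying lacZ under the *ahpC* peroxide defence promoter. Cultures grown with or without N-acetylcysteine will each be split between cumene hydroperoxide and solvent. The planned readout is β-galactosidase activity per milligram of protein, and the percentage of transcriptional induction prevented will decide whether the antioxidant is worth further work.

Let F be the treated-to-solvent mRNA ratio without antioxidant, and G the ratio with it. The percentage prevented is 100 × (F − G)/(F − 1).

Activity also depends on translation and on how much working enzyme persists. Collect these influences into factors p and q, so the activity ratios are pF and qG. Substitution gives 100 × (pF − qG)/(pF − 1), and even equal factors fail to cancel unless they are one.

For this fusion in *M. smegmatis* given cumene hydroperoxide, activity understates the mRNA response, so p is below one. With q unmeasured, the percentage could err either way.

Obtain F and G by lacZ quantitative RT-PCR on at least three independent cultures, with a treatment-stable reference transcript and controls lacking reverse transcriptase. Define ΔCt as the lacZ threshold cycle minus the reference's. At near-perfect efficiency, each ratio is 2^(ΔCt solvent − ΔCt peroxide).

Activity could substitute only where it both withstood the treatment in an extract and closely tracked mRNA in cells. Here, judge the antioxidant on the percentage calculated from mRNA.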